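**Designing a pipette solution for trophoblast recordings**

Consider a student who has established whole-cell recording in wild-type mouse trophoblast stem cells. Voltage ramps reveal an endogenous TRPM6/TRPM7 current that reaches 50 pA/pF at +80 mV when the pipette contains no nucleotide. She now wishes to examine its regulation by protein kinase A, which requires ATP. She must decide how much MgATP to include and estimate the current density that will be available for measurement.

MgATP both supplies the kinase and inhibits the channel. Although overexpressed TRPM6/TRPM7 heteromers have been described as insensitive to it, native TRPM6 only raises the IC50 from about 1.5 to 3.2 mM. The reason for this discrepancy is unresolved, but assuming insensitivity overestimates the current about threefold at 5 mM.

**First, predict the plateau.** With I0 as the nucleotide-free value, use

I = I0 / (1 + ([MgATP]/3.2 mM)^1.8).

Assuming complete block at saturation, the student can expect the following.

| MgATP (mM) | Approximate share remaining | Approximate density (pA/pF) |
|---|---|---|
| 1 | 90% | 45 |
| 2 | 70% | 35 |
| 3 | 50% | 25 |
| 5 | 30% | 15 |

**Second, choose for the purpose.** Kinase work should begin at 1–2 mM, with a positive control to show that signalling is supported. Relief from inhibition is best examined near the IC50. Imitating cytosol, at roughly 2–7 mM, means accepting smaller currents.

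**Third, equalize free Mg2+.** It inhibits separately, with an IC50 of about 0.6–0.7 mM whether or not TRPM6 is present. Matching it makes solutions comparable but leaves inhibition by MgATP in place.

**Fourth, run an interleaved pilot.** Compare nucleotide-free and candidate solutions after full development, around 400 seconds. Measure at +80 mV, because external divalent cations keep inward current tiny. If the ratio departs from the prediction, titrate MgATP and refit.

**Fifth, calculate cell numbers.** Use the amplitude and variance in the final solution, where leak and noise make up more of the signal.

**Finally, confirm identity.** The current should rectify outwardly and be suppressed by high internal Mg2+. Sensitivity to MgATP does not imply that TRPM6 is missing. Deleting TRPM6 makes the current smaller and more sensitive, whereas deleting TRPM7 abolishes it.

These parameters describe one native cell type. They are starting estimates for other cells or free Mg2+ levels, and should not be applied to overexpressed channels.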